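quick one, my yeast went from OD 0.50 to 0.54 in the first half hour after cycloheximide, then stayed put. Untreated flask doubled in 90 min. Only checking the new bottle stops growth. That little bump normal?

Yes, that's normal, and the new bottle is stopping growth. With a 90 minute doubling time, an untreated culture would go from 0.50 to about 0.63 in half an hour and keep climbing. Yours gained 8 percent and then leveled off.

A couple of things can contribute to the bump:

- Cycloheximide stops translation within minutes, but cells can still swell a little, and those late in the cell cycle can finish dividing. OD measures light scattering, so it picks up those changes without any new protein being made.
- A difference of 0.04 is small enough that mixing and sampling could account for some of it, since yeast settle quickly in both the flask and the cuvette.

The plateau is what matters. If it held while the untreated flask doubled, you have your answer and there's no need to repeat the test. Use the bottle at the same concentration, and keep the stock in aliquots at minus 20.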